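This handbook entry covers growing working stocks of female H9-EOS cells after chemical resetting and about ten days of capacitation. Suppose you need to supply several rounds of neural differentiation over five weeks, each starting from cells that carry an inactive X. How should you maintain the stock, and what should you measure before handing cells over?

1. Save RNA, fix coverslips and bank cells when capacitation ends. About nine in ten cells should carry inactive X marks, giving you a baseline and a fallback.
2. Feed daily with E8, which is the choice that matters most. XAF (XAV939, Activin A and FGF2) looks safer because it maintains Wnt inhibition, yet cultures lose the marks faster in it, for unknown reasons. Bulk XIST is gone by seven weeks in XAF, whereas in E8 it stays near its three-week level.
3. Run XIST quantitative PCR every few passages to catch a decline. Expression alone cannot establish inactivation, since naïve cells also make XIST.
4. Combine H3K27me3 staining with XIST and XACT RNA-FISH at baseline, three weeks and handover. Call a cell eroded when both the XIST cloud and the H3K27me3 domain are missing. XACT alone is no reason for rejection, because it can remain on an X with both marks.
5. Hand cells over early, since even E8 cultures can erode. If erosion climbs, try a banked vial and check its marks after thawing.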